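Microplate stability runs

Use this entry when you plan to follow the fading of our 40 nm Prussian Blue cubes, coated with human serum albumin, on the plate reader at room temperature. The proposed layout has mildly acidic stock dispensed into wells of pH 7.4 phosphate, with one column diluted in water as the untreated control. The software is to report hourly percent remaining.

1. Turn off normalization to the water column. In phosphate, a reversible acid-base change blue-shifts the band and removes about a fifth of its height within seconds, which the software would count as breakdown.
2. Add stock to a few wells at a time, mix, and read at 690 nm at once. This captures each baseline before appreciable decomposition.
3. Keep the wells at pH 7.4, because the signal also responds to pH drift.
4. Subtract buffer blanks and export 100 × hourly reading / the same well's baseline, so that every well is compared with itself.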